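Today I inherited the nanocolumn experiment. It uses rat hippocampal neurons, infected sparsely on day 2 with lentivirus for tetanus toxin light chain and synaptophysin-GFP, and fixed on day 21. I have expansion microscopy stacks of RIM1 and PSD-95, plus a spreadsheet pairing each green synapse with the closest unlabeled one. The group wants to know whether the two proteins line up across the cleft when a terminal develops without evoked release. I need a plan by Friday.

I will recommend comparing green toxin synapses with green synapses from sister cultures infected with synaptophysin-GFP alone. The spreadsheet treats a lack of GFP as proof of release. Yet over nineteen days, even a trace of enzyme could clear VAMP2 from an axon that never becomes visibly green. No intensity cutoff would catch it, and alignment could look unchanged simply because both members of a pair were silent.

My steps are these:

1. I will divide each preparation on day 2 between the two viruses, adjusting doses to label a similarly small share of neurons.

2. I will trace dendrites from cells with no somatic or dendritic GFP and keep only definite contacts with green boutons. Using one rule throughout balances viral preferences for neuron types and lowers the risk of postsynaptic toxin.

3. I will check depolarization-driven FM loading before synaptogenesis and again at day 21, because our claim requires an early, lasting block.

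4. I will reserve coverslips for bassoon and an antibody that sees only uncleaved VAMP2, marking terminals before revealing that channel.

5. I will calculate f ≈ (q − b)/(s − b). Here q and s are the VAMP2-negative proportions of unlabeled and green terminals in toxin cultures, and b is the proportion without toxin. This estimates how many of the old controls were silent. I cannot borrow a value, as the existing evidence is qualitative and limited to a single culture system.

6. I will compute one alignment score per coverslip and block the analysis by preparation.

7. I will compare spontaneous activity under both viruses, since my new comparison cannot by itself separate local effects from culture-wide ones.

The spreadsheet stays, with the caveat that it shows about (1 − f) times the real effect. A difference there would still matter. If it shows none, I will tell the group on Friday that the question remains open.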